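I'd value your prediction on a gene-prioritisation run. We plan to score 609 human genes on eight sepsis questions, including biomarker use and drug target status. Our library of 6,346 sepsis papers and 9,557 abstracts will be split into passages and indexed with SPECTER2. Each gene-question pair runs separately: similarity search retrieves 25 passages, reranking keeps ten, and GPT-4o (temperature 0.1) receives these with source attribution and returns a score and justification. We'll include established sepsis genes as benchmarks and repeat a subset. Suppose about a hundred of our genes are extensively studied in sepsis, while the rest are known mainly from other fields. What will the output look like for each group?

Suppose the ranking proved misleading even though the benchmarks scored well and the repeats agreed. The likeliest unseen failure would lie between retrieval and justification. Similarity search returns 25 passages whether or not any concerns the gene, and reranking still keeps ten. SPECTER2 captures topic better than exact gene identity, so a gene with little sepsis literature will receive passages about related molecules or sepsis in general.

GPT-4o may then correctly report no evidence. But it knows these genes from other fields, and can combine that knowledge with the passages into a plausible, attributed argument that the sources never make. With roughly 500 genes and 4,000 queries exposed, even a rough 10% rate would give 400 unsupported assessments, against only 800 queries for the well-studied group. Your benchmarks cannot reveal this because they have relevant passages, and low temperature simply makes the error repeatable.

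I expect the hundred established genes to receive mostly well-supported justifications, with high scores on the questions their literature addresses. The rest should score lower overall, mixing honest statements of no evidence with a substantial number of fluent justifications and middling or high scores that their cited passages do not support. These will look much like the grounded answers.

Before ranking, require passages to name the gene or an alias, allow an explicit insufficient-evidence result, and check each justification against its passages. Audit a sample of the less-studied genes by hand, since that is where the error rate needs measuring.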